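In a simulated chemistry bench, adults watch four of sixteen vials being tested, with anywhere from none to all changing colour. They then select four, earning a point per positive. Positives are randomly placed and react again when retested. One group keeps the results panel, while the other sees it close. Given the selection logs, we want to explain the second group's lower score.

Suppose two demonstrated vials were positive. Someone remembering only those guesses two of the remaining fourteen, matching the whole demonstration with probability 1/C(14,2) = 1/91, where C counts combinations. A copier matches it every time. Both retest negatives, so a few copiers can produce the same group mean as widespread forgetting.

Repeated exact matches therefore separate what means cannot. Closing the panel can encourage copying even among people who understand the rules. Classify anyone matching on at least half the rounds containing a negative as a copier, and compare prevalence across groups before blaming memory.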